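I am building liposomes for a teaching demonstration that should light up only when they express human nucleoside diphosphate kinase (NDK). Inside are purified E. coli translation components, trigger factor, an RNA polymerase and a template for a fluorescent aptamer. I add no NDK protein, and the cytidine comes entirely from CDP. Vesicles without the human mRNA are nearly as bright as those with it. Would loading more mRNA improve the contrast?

More mRNA will not darken your controls. They probably contain E. coli NDK that came along with the purified components and converts CDP to CTP.

Start by removing trigger factor from the recipe. It can stay rich in NDK activity however carefully you repurify it, and translation can proceed without it. Next, put the other tagged proteins through two stringent affinity purifications and wash the ribosomes with high salt and detergent. Remove that detergent before making liposomes. You should expect weaker expression, so check the contrast in bulk reactions first.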